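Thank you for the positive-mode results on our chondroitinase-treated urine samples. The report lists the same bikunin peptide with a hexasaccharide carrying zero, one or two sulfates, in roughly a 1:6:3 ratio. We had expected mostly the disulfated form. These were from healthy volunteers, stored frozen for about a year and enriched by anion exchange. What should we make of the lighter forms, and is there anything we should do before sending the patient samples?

The lighter forms were probably already in the sample before injection. Bikunin is naturally heterogeneous, so some monosulfated material is expected in healthy people. Sulfate falls off readily during HCD fragmentation but mostly survives gentle positive-mode nanospray, and the counts come from the intact precursor masses. The ratio is still approximate, because glycoforms can ionize differently.

Source loss can vary between instruments, so check it in the existing data by overlaying the extracted ion chromatograms of the three forms. A lighter form with exactly the same retention time and peak shape as a heavier one may have been made in the source, while a separately eluting peak was present before injection. Only if they coelute is it worth a rerun with gentler source voltages and a lower transfer temperature. A shift toward two sulfates would confirm instrumental loss, making the present counts minimums.

If the lighter forms elute separately, they are either biological or made during preparation. Warm acid, particularly drying down in TFA, can remove sulfate, and sulfatase contamination of the chondroitinase is a less likely possibility. To test handling, process a fresh urine and a stored one alongside commercial urinary bikunin, keeping them cool and near neutral pH, and include a second enzyme lot if you have one. A year frozen is unlikely to be responsible, and anion exchange would tend to favor the more sulfated chains. If the ratio survives these checks, accept it as your healthy baseline.

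Please hold the patient samples at −80 °C until that is settled. Then make a pooled healthy urine control, aliquot it and include it in every preparation batch. Match patients and controls for collection, storage time and thaw count, use one enzyme lot, and send them together so they can be run in random order with fixed positive-mode settings. Flag any urinary infections, since bacterial enzymes can degrade the chains. Even if some source loss remains, relative comparisons between groups should still be useful.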